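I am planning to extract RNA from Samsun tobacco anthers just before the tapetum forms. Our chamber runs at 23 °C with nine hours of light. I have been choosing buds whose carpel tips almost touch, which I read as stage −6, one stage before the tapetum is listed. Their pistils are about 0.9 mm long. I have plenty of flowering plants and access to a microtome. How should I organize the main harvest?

Tips that almost touch suggest that your anthers already have an inner tapetum. Tobacco carpels close slowly, and under short days that layer appears roughly two days before they fuse. Your rule would probably collect anthers about one stage later than you intend, so calibrate it before harvesting.

1. Fix a series of buds running from barely arching carpels through complete fusion.
2. Section them and give each bud separate scores for carpel closure, inner tapetum and outer tapetum. Count touching tips as unfused if their epidermises remain distinct.
3. Measure each pistil, using the sections for those under 3 mm.
4. Plot every score against pistil length. Keep buds that contradict the table, because they show which markers mislead.
5. Choose a harvest window below the shortest pistil accompanied by an inner tapetum, and section a few buds from every harvest to check it.

Expect to need pistils shorter than about 0.6 mm, with carpels only beginning to arch. That guide rests on limited evidence from Xanthi, so let your Samsun sections set the cutoff.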